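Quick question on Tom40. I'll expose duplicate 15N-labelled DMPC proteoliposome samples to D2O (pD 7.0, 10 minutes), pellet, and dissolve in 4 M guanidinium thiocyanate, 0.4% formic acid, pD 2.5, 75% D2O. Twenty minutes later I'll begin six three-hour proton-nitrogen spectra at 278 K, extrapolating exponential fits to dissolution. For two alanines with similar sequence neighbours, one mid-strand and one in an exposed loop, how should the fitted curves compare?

The curves should run in opposite directions. The mid-strand alanine should start high and decay, while the loop alanine should start low and rise, with both levelling off at about 25% of their fully protonated intensities.

In the membrane, a mid-strand amide is hydrogen bonded within the barrel and should keep most of its proton through ten minutes in D2O. An unprotected loop amide exchanges within roughly seconds at pD 7.0, so it will be almost fully deuterated. Once dissolved, both equilibrate with solvent that is 25% H. The strand site therefore goes from nearly 100% H to 25%, and the loop site from nearly zero to 25%. If you divide each curve by its own plateau, the ideal intercepts are about four and zero.

I did wonder whether structure surviving in the dissolution buffer could masquerade as protection in the membrane. However, 4 M guanidinium thiocyanate at that acidity is strongly denaturing, and modest residual structure would only slow the approach to the plateau. It wouldn't change the proton occupancy at dissolution, and you fit each residue's rate separately. To spoil the comparison, it would have to nearly freeze exchange for the whole 18 hours, which is implausible in that solvent. With similar neighbours, your two alanines should have similar rate constants.

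At pD 2.5 and 278 K, I'd expect half-lives of very roughly tens of minutes to a couple of hours. Most of the difference will therefore be in the first spectrum or two, with the later ones defining the plateau. Those early points average over three hours of exchange, so they will look less extreme than the intercepts, and the direction of each curve will be firmer than its exact starting value. A falling curve marks the protected strand residue, and a rising one marks the exposed loop.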